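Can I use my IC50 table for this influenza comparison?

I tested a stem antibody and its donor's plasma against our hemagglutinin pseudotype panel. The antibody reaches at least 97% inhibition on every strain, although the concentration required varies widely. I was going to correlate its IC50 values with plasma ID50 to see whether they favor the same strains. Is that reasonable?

Best answer: Yes, go ahead. IC50 becomes misleading when curves level off near or below 50%, because strains that the antibody recognizes can get labeled resistant. That is when you would switch to an absolute IC20 validated with control antibodies. Yours all reach at least 97%, so every strain has a meaningful IC50. Calculate Spearman's correlation against ID50 and check which strains the plasma neutralizes. A strong negative correlation supports shared specificity, since sensitive strains need less antibody and tolerate greater plasma dilution. Confirm that interpretation with independent epitope mapping.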